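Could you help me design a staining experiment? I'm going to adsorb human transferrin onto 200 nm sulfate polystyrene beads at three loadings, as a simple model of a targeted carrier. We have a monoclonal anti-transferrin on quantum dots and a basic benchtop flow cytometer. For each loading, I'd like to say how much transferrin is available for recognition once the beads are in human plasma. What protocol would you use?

Label each loading both in buffer and in 50% transferrin-depleted plasma, and compare the titration plateaus. With adsorbed transferrin on these beads, expect plasma to leave only about a twentieth to a fifth of the buffer signal, despite the depletion. Buffer staining alone would badly overstate the binding you care about.

1. Set up the cytometer first. Choose scatter thresholds that reject free quantum dots. Begin with beads at 0.5 mg/mL and increase this until side scatter stands clear of background. You are deliberately illuminating many beads at once, so every sample must have the same bead concentration.
2. Prepare a probe dilution series for each loading in each medium, with matching tubes that contain probe but no beads.
3. Agitate for one hour at 37 °C.
4. Run the tubes unwashed and subtract the bead-free readings. Extend any series that has not levelled off.
5. Wherever plasma lowers the plateau, give fresh beads an hour in depleted plasma, wash them, readjust their concentration and label in buffer. Weak signal points to transferrin epitopes being lost or durably covered. Watch this control closely, since transferrin-coated beads pick up firmly bound plasma proteins, which may account for their drop.
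6. Also label beads in buffer, wash them, and read them in depleted plasma at the same concentration. Weak signal here points to optical interference or loss of attached probe.

If both controls come out at buffer level, plasma is hindering binding while present, although they won't tell you whether it acts on the bead or on the probe.

Should the two media agree for a loading, keep its buffer value. Otherwise, give both numbers as binding of this antibody probe in the stated medium, together with the controls. Use the plasma value to answer your question, and run a receptor-binding or uptake assay before choosing a loading for targeting.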